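## A short product from mitochondrial DNA

In common bean PstI genotyping-by-sequencing libraries, total leaf DNA can give a dominant product near 90 bp with Illumina primers. It appears with mitochondrial template, but not with purified nuclear, chloroplast or lambda DNA. Treating it as ordinary dimer would spend effort on adapters and reagents while leaving its template in the sample.

The likely explanation is partial annealing of the primers to mitochondrial DNA, but this mechanism isn't established. A short, adapter-ligated mitochondrial fragment remains possible, although the product's size argues against it.

## Suppressing the band

Depleting organelle DNA and selecting by size make sense under either explanation. The first two steps together are a workable way to suppress the product, though their separate contributions aren't established.

1. Resuspend ground leaf in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol. The detergent is there to release organelle DNA. Spin at 200 g for 10 minutes, discard the supernatant and extract DNA from the pellet.

2. With primers long enough to anneal at 72°C, use two-step PCR. After 2 minutes at 95°C, run 24 cycles of 95°C for 20 seconds and 72°C for 20 seconds. Finish with 5 minutes at 72°C.

3. Inspect the library for the band, then select 200 to 500 bp fragments from the pool on 2.5% agarose as a further safeguard.

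## Checking the source

Prepare libraries from total DNA, nuclear-enriched DNA and water. Amplify them alongside an equal amount of undigested, unligated total DNA, all with your original PCR program. Run a gel before size selection.

If water lacks the band and enrichment weakens it but preserves the library smear, suspect organelle DNA and apply all three steps. A matching band from unligated DNA then indicates direct priming. Its absence favors a ligated fragment without excluding mispriming at one end. With other results, investigate dimers, contamination or failed enrichment.

## When to treat it as dimer

This artifact is known from one common bean PstI protocol. Its reach across other species, tissues, enzymes and primers isn't established, nor is how often a 90 bp peak is mitochondrial.

A band of the same size and strength in a no-template PCR calls for the usual primer dimer or contamination troubleshooting. If that PCR is clean but adapter-only and lambda libraries both match your band, titrate adapters and clean up.

If your libraries show no dominant short band before size selection, keep your protocol. If common bean PstI libraries show a template-dependent band near 90 bp, apply the three steps. In other systems, run the check first.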